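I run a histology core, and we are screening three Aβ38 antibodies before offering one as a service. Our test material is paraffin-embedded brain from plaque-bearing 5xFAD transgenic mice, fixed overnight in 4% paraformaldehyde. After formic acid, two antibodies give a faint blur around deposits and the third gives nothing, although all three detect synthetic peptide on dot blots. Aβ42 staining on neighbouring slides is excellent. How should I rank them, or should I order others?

Make new test blocks with Bouin's fluid, alongside matched paraformaldehyde blocks, before rejecting any antibody. In APP knock-in mice, your present preparation can leave Aβ38 blurred or invisible while Aβ42 looks normal. You may therefore be ranking antibodies on a poorly preserved target. This is not established for 5xFAD, so treat the new blocks as a pilot.

Combine 75 mL saturated aqueous picric acid, 25 mL 37% formaldehyde and 5 mL glacial acetic acid. Keep picric acid stocks wet, because the dry solid is explosive. From each of a few PBS-perfused mice, drop one hemisphere immediately into about twenty volumes of this mixture for a day, and fix the opposite one as usual.

Process both to paraffin together. Expose dewaxed 6 µm sections to 98% formic acid for four minutes, then run each candidate with an Aβ42 co-label, holding acquisition settings constant within pairs. Simply switching to citrate autoclaving is unlikely to help, since in NL-G-F tissue it leaves the Aβ38 haze and barely exposes Aβ42.

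If Bouin's produces solid Aβ38 staining, rank the antibodies on those blocks and specify that fixative to your users. If both sides stay poor, investigate the antibodies and the abundance of the peptide.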